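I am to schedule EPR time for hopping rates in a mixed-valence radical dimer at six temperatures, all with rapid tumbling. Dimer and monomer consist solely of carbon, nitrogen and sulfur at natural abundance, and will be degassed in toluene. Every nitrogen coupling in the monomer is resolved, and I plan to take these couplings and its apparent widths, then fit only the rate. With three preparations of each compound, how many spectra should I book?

The count depends on whether I can trust those imported widths. If I hold a quantity at the wrong value, the one adjustable number has to cover the mistake.

In porphyrin dimers, the apparent width includes unresolved proton couplings that hopping averages. Freezing it probably inflates the rate, even when halved nitrogen couplings fit nicely, so those protons need ENDOR and explicit treatment.

That requires hidden magnetic nuclei, though, and my compounds have no hydrogen. Almost all their carbon and sulfur nuclei are nonmagnetic, leaving the nitrogens, which I already exchange.

I will therefore book 36 ordinary spectra, covering two compounds, three preparations and six temperatures. At each temperature I will fix the monomer's width, fit the dimer's rate, and report the spread across preparations.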